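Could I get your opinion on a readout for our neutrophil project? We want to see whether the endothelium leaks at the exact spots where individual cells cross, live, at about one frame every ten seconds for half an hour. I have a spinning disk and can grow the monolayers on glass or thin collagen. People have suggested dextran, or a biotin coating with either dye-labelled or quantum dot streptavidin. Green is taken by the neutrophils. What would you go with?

I'd use the biotin coating with dye-labelled streptavidin, ideally Alexa Fluor 647. It is captured close to where it crosses, so even a brief leak leaves a mark you can match to a neutrophil. Dextran diffuses away too quickly to localise small leaks reliably at ten-second intervals. Streptavidin quantum dots bleach less, but they appear to cross through the endothelial cell bodies even at rest, which could bury small junctional leaks in diffuse background.

Start on coverslip glass coated with about 50 µg/mL biotinylated fibronectin, which gives you one flat capture plane. Grow to a mature monolayer and activate with TNF, around 10 ng/mL for four hours. Use imaging medium free of biotin and serum, with calcium, magnesium and 0.5% albumin. Watch out for RPMI and M199, which contain biotin. Add streptavidin at 1 to 5 µg/mL and record five minutes of baseline before adding neutrophils.

At 37°C with focus lock, take the substrate plane and two or three higher planes, starting around 100 ms at low power. The spinning disk should reject enough unbound probe to leave it in throughout. A nonblocking VE-cadherin label at 561 nm would show the crossing route.

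Because the signal accumulates, measure its rate of rise. Align events to the start of crossing, and compare each site with its own baseline, nearby junctions and neutrophils that adhere without crossing. That also separates neutrophils causing leaks from neutrophils choosing leaky sites.

The main trap is saturation of the coating, which looks just like resealing. Add thrombin at 1 U/mL at the end to confirm that those sites can still brighten, and lower the probe concentration if they can't. This control matters because endothelium often seals tightly around crossing neutrophils, so little leakage may be the true result.

Switch to thin biotinylated collagen if neutrophils cross poorly on glass, accepting a deeper stack. If saturation persists, 70 kDa dextran over collagen is the fallback, with poorer localisation.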